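Anyone studying DNA modifications would naturally assume that equal amounts of hydroxymethylcytosine give equal antibody signals. Yet an antibody can bind this base well when the opposite strand's cytosine is methylated, and hardly at all when it is unmodified. Nobody knows why, and those sites are probably undercounted.

A food microbiologist might likewise expect every member of a Listeria clone to carry its lineage's PCR marker. But some have lost that gene, probably through neighboring mobile elements, and the screen rejects them although their genomes are otherwise nearly identical.

The mechanisms need have nothing in common. In each case, success with one version of a target has been taken as coverage of every version.

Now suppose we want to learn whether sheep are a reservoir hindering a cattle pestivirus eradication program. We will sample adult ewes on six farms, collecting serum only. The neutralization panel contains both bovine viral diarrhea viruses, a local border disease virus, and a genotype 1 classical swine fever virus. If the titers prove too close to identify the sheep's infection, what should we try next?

Notice that one version again stands for a whole species. The swine fever strain corresponds to the DNA antibody or the PCR marker, and sera raised against its relatives correspond to the overlooked targets. Their strongest reaction may never be measured. We might blame mixed ruminant infections, and wrongly implicate the sheep in the cattle's problem. The microbiologist can sequence the leftovers, but we have no virus, so we must widen the panel.

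One strain cannot cover classical swine fever virus. The evidence is slim, but sheep infected with a related ovine pestivirus neutralize genotype 2 powerfully, and genotype 1 usually less than border disease virus. So add two genotype 2 strains, Diepholz and Catalonia01, and the ovine virus if possible, preferably from day one. Titrate side by side to endpoint and keep each species' highest value. If genotype 2 consistently exceeds the border disease and bovine viruses fourfold, suspect the ovine relative, and have the veterinary authority exclude swine fever itself.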